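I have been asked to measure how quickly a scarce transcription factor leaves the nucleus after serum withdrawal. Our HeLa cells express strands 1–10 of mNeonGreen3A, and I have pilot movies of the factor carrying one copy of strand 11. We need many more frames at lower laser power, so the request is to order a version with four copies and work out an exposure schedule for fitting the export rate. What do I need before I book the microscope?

My first instinct is to paste the native strand four times and quarter the exposure. But I should expect barely more light than from one copy, even with spacers and excess partner, so my export curves would be noisy. The repeats probably stick together through hydrophobic residues, although that explanation rests on structure prediction.

I will therefore cut every repeat back to positions 1–13, dropping the dispensable aspartate and two methionines. I will make versions ending in one or two added aspartates, each with phenylalanine or tyrosine at position 12. The five-residue glycine-serine spacers stay.

I must compare these as arrays, since single tags can hide the defect. I will fuse them to H2B, express a reference fluorophore from the same transcript, and supply excess strands 1–10. Then I will rank their median green-to-reference ratios beside the native array and intact protein.

Once the winner shows an unchanged spectrum and no aggregates, it goes onto the factor. I can hope for roughly double its single-copy signal, but measured brightness will set the exposure.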